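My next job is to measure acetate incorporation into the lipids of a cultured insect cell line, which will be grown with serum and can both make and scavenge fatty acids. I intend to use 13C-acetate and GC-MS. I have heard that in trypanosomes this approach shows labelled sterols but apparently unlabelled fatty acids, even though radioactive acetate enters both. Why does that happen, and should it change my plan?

The cause is unsettled. In serum-grown procyclic Trypanosoma brucei, 14C-acetate enters the two classes about equally while fatty acid 13C stays at background. A large fatty acid pool could be diluting the new label. However, the assays differ in label position and readout, so the GC-MS analysis might instead miss labelled molecules, or the 14C rate might be too high.

For my insect cells, that is a reason to check, without assuming the same pattern. I can estimate the expected enrichment by dividing likely labelled carbon incorporation by total fatty acid carbon, then compare it with the scatter among unlabelled cultures. A more sensitive isotopologue analysis is worth trying if the margin looks thin.

The direct check is a parallel culture with [1-14C]acetate. I would convert its fatty acids to methyl esters, separate them by thin-layer chromatography and divide the band's dpm by the medium's dpm per nmol of acetate, correcting for the portion analysed, time and cell number.

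I will include that culture and describe any flat 13C result as below detection.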